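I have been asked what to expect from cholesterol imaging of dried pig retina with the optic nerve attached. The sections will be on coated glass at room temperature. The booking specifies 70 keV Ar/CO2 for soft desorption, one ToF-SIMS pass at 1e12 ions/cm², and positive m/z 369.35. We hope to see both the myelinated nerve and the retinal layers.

“Soft” tells me about the condition of what comes off, but little about the amount. With a capped number of impacts, poor release or ionisation can outweigh excellent preservation.

I therefore suspect that we will see the nerve beside a misleadingly dark retina. My basis is dried brain, where this beam can almost miss grey matter and 40 keV C60 gives more m/z 369 despite greater fragmentation, probably by sputtering more. Retina could behave differently, since rankings change with the sample as well as the polarity.

As C60 is itself inconsistent between labs in grey matter, I will ask to start with water clusters, around 20,000 molecules at 70 keV. On spare sections I will give all three beams an equal dose and average about five areas each of nerve and retina. If Ar/CO2 is hiding retinal cholesterol, water should bring the layers into view.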